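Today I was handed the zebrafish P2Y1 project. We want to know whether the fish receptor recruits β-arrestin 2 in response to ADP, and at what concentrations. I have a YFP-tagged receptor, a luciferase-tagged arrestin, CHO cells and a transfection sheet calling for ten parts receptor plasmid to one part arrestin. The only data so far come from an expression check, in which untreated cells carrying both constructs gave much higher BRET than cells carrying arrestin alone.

BRET reports arrestin near the receptor whether or not my ligand put it there. That strong resting signal could mean that spontaneously active receptors have already recruited it. If so, the tenfold excess could make a working receptor look unresponsive. The evidence for this comes from tagged P2Y1 in HEK293T cells, so I need to test it with my own construct and cells.

First I will fix arrestin at a low amount that reads reliably, starting with 100 ng per well of a six-well plate. Against that I will try 1, 3, 10, 30, 100, 300 and 1,000 ng of receptor DNA, topped up with empty vector. Going far below 1:1 matters most, because all the higher amounts could be saturating.

Each transfection gets three separate treatments for 15 minutes: vehicle, 10 µM ADP and 10 µM MRS2500, an inverse agonist. I cannot assume that MRS2500 works on the fish protein, so its failure alone would settle little.

I will compute BRET as acceptor emission over donor emission. Vehicle minus donor-only gives net basal BRET, and ligand minus vehicle gives ΔBRET. Wherever the baseline is high, ADP does little and MRS2500 pulls the signal down, I have too much receptor for agonist work. My ADP curves belong at the dose with the biggest repeatable rise. High expression would suit inverse agonist curves later.

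Before trusting that choice, I want constant donor counts and a baseline that declines with receptor dose. Plotted against the acceptor-to-donor expression ratio, specific basal association should saturate, while a free YFP control should give a shallow line. I will also repeat the baseline with 0.2 U/mL apyrase to look for released nucleotides. Apyrase cannot fully exclude local release or substitute for lowering expression.

If ADP still does nothing once the baseline is low, I will need another explanation.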